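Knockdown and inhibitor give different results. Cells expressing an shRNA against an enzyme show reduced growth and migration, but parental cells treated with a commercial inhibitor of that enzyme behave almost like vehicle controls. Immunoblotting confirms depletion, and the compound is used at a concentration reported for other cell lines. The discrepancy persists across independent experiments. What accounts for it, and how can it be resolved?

The likeliest explanation is that the compound is not inhibiting the enzyme in these cells. Effective concentrations transfer poorly between lines because uptake, efflux, serum binding and substrate levels differ, and compounds can decay during long assays. Test fresh stock in half-log steps from about one tenth to ten times the reported concentration, keeping DMSO constant at 0.1% or less. Measure a direct substrate or product after a few hours and at the assay endpoint, with knockdown cells as the benchmark. If inhibition fades, replenish the drug daily.

If activity falls as far as it does with knockdown and the cells still behave normally, suspect an off-target shRNA effect, which an immunoblot cannot exclude. Test two non-overlapping hairpins or CRISPR interference against a non-targeting control taken through the same transduction and selection.

The third possibility is that the protein has a noncatalytic role, such as scaffolding, which depletion removes and inhibition leaves intact. The decisive experiment is to express shRNA-resistant wild-type and catalytically dead versions at near-endogenous levels, alongside empty vector. Rescue by both indicates a noncatalytic function. Rescue by wild type alone means that activity matters and the drug treatment was inadequate. Rescue by neither suggests an off-target effect, provided the constructs are the right isoform and localize properly.

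Timing can also contribute, because stable knockdown acts for weeks while drug exposure may last only hours. Treat for five to seven days, or use an inducible hairpin to match the durations. Slower growth can masquerade as reduced migration in a scratch assay, so confirm that result with a short transwell assay or single-cell tracking.

Run the dose response first, since it takes only days, and build the rescue constructs meanwhile. If there is no convenient activity readout, a cellular thermal shift assay can show drug binding. Should the results remain ambiguous, use a structurally unrelated inhibitor or compare acute degron-mediated depletion with a catalytically dead knock-in.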